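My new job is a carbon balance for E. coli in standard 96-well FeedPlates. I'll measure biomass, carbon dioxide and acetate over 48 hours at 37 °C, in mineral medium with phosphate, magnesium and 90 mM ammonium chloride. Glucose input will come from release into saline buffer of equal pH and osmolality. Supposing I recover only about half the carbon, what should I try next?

All my outputs come from the culture, but my input is borrowed from a different solution. If a component absent from that solution alters the supply, the books will show a loss of material that never arrived. The saline has no ammonium, so my input would be too high, and I could spend weeks hunting an imaginary secreted metabolite.

The size fits too. With this particular matrix, measurable glucose delivery drops by about half as ammonium rises to 20 mM, then stays there. Ammonia may convert some glucose into products the assay misses, though I can't assume anything about whether cells use them.

So I'd remeasure the input first. I'd incubate the same plate type with complete, uninoculated medium, assay three wells at each time across 48 hours, and correct for evaporation by weight. Then I'd fit a line, keeping the intercept for the early burst, and redo the balance with that glucose figure.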